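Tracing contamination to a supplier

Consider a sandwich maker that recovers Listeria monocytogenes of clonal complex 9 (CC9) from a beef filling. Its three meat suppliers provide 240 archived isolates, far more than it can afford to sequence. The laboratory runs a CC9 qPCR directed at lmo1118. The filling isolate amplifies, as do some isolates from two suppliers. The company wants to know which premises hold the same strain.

Assign an isolate positively to another complex before ruling it out. Because lmo1118 can be present in one member of a clone and deleted in the next, the third supplier may still hold the strain. Test negatives for locally common complexes in descending order of frequency. Calibrate each assay with known positives and negatives at comparable DNA input, accepting only cycle thresholds up to just above the early positive cluster. Confirm the species of everything left unassigned and sequence it together with a spread of CC9 positives. Genome-wide distance then identifies the matches.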